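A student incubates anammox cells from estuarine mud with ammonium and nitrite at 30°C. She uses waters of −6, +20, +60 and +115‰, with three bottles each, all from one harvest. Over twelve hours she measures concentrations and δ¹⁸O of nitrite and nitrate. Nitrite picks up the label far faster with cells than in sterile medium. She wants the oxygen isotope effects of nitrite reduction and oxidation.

The natural first attempt is one fit to all twelve bottles. Following the oxygen shows why that should wait.

Besides being fractionated by consumption, nitrite relaxes towards water at the rate k(δwater + εeq − δnitrite), with εeq about 12‰. Any exchange the model misses leaves an error that grows with the bracket, and therefore with labelling. The fit can compensate by shifting the isotope effects.

Nitrate takes two oxygens from nitrite and one from water, so

δnew nitrate ≈ ⅔δnitrite + ⅓δwater − E, where E = ⅔εoxidation + ⅓εwater.

Errors in modelled nitrite thus reach E too, however precise it looks.

Real effects are independent of the water, which provides a test. She should fit each bottle alone, with k as the sterile rate plus a fitted biological rate, and plot all estimates, including E, against δwater. Flat plots permit pooling. Slopes call for refitting at several fixed, shared k values and reporting leftover drift as model uncertainty.

This explanation of drift is unconfirmed. Near-natural estimates are reasonable for field use, though not proven unbiased.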